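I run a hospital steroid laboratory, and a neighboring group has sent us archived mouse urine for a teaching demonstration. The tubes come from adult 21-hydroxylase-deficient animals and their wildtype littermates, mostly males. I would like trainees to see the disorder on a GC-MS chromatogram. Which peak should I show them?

Clinical laboratories usually adapt their human panel, but mice hydroxylate accumulated progesterone more extensively than that panel anticipates. Show tetrahydroprogesterone with three further hydroxyls, tentatively at 6, 11 and 16, which rises in affected mice of either sex. Compare same-sex full scans, searching methyloxime-trimethylsilyl derivatives at the calculated m/z values 683, 652 and 562. Check the complete spectrum and retention index to exclude tetrahydrocortisol. Save tetrahydrocorticosterone for your females, since even wildtype males have none detectable. Evidence is limited to one line and age, so verify the peak against the recorded genotypes.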